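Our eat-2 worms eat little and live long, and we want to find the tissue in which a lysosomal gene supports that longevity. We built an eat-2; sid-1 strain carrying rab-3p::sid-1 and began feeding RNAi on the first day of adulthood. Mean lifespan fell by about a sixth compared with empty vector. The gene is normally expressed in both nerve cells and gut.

A quick assignment to neurons could mistake an intestinal requirement for a neuronal one. Consider how the survival curve arises.

Feeding RNAi works efficiently wherever SID-1 is present, and SID-1 follows the promoter's activity at each age. Lifespan therefore reflects every tissue silenced along the way. Since rab-3 can become active in the intestine around day 5, most of this assay may involve two tissues. Intestinal loss of autophagy genes can cost diet-restricted worms roughly a tenth to a fifth of their lifespan, enough to cover your effect.

It follows that you must establish where silencing occurs late in life. Image a promoter reporter on days 1, 5 and 10 against age-matched nontransgenic worms. Challenge your strain with elt-2, bli-3 and unc-112 RNAi, then measure gut reporter silencing in aged adults. Include RNAi-competent and unrescued animals, and confirm that the target RNAi leaves unrescued lifespan unchanged.

Finally, try intestinal knockdown using nhx-2p::rde-1 rescue. Similar shortening leaves both tissues possible, while no shortening despite verified knockdown favors neurons. Leakage remains an unproven cause of lifespan effects.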